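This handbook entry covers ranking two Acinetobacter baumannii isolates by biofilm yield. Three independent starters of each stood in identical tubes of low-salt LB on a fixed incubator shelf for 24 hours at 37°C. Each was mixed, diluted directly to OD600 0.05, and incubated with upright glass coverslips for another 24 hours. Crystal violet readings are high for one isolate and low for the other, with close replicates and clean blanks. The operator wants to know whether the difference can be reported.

1. Confirm how the starters were grown. A shaken starter gives much less biofilm on glass than a static one at the same OD, so unequal handling can pass for a strain difference. Here every starter stood still for the same time and went directly into the assay. Shaking cannot explain the low readings, and the ordinary comparison applies.
2. Subtract the mean blank from each reading, because glass retains a little dye by itself.
3. Average any coverslips that share a starter. The independent culture is the unit of replication, so each isolate contributes three values.
4. Report each isolate's mean and spread, and the difference with its confidence interval. This shows how large the gap is relative to the scatter.
5. Accept the lower yield without regrowing the cultures. Strains vary widely, and nothing in this record calls for a changed protocol.
6. Describe the result as stained biomass on glass after 24 hours at 37°C from static starters. The stain does not establish viability, and other conditions may change the ranking.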